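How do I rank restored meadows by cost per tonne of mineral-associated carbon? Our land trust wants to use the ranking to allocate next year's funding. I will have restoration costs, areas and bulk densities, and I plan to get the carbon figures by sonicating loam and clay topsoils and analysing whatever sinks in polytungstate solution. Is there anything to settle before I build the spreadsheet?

Settle the sample preparation first. Washing the sunken fraction three times removes around a tenth of total soil organic carbon, anywhere from almost none to a fifth, which could reorder your meadows.

Assay the reagent for carbon and nitrogen, and check that the analyser accepts it. Drain, dry, weigh and homogenise the fraction unwashed. Multiply its carbon concentration by its mass, both including salt, and divide by starting dry soil mass. The dilution cancels. Scale those values to tonnes using area, sampling depth and bulk density, and rank on them.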